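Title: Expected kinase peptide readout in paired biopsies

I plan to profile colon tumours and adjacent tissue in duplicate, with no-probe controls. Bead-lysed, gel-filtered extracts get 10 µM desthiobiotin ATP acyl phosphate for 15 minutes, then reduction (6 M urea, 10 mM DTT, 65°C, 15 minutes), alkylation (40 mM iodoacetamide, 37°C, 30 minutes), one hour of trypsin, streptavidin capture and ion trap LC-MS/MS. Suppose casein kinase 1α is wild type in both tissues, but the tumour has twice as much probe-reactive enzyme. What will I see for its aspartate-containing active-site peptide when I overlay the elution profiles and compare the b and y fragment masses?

Aspartate and asparagine differ by only 0.984 Da, so with an ion trap it is worth asking whether a wild-type peptide could look one unit lighter and pass for an Asp-to-Asn mutant. That would require amidation of the carboxyl group or a consistent mass error across every fragment containing that residue.

Neither is a realistic outcome here. Hot urea can carbamylate amines (+43 Da), iodoacetamide can overalkylate (+57 Da), and methionine can oxidise (+16 Da). Deamidation during collection or processing does give a one-unit change, but it converts asparagine to aspartate and adds mass. A calibrated ion trap distinguishes singly charged fragments one unit apart, and an occasional misassigned isotope peak would not create a ladder that shifts precisely at the aspartate. Both tissues also undergo the same treatment.

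You should therefore see the same labelled peptide in both samples, with the same precursor m/z and retention time. The overlaid profiles will coincide in position, with about twice the peak area in the tumour, given equal protein input and a linear response. The duplicates should agree, and the peak should be essentially absent from the no-probe controls.

The b and y masses will match between tumour and adjacent tissue within instrument tolerance. In both, the step across aspartate will be about 115.03 Da, and fragments containing the labelled lysine will carry the desthiobiotin addition of about 196.1 Da. The extra enzyme changes only the intensity.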